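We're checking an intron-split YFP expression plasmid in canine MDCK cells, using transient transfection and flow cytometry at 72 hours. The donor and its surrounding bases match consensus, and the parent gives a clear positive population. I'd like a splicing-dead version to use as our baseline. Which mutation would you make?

Most people would change one of the first two intron bases, but with consensus flanks, expect that to leave a substantial fluorescent population, possibly rivaling the parent's. The flanks probably preserve U1 pairing, while plentiful plasmid compensates for inefficient splicing. Switching the reporter off takes two hits, so change both donor bases. One donor change plus an altered flank is the alternative. The evidence covers only one intron in human and mouse cells, so run your mutant beside the parent, with a transfection marker, and confirm that it sits at background.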